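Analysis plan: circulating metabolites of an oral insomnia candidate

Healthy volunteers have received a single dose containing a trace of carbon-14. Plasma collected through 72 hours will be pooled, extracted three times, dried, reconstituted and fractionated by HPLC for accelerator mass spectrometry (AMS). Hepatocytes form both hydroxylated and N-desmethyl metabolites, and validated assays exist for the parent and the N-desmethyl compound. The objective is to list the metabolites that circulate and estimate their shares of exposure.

The metabolite list will be finalized only after minimally processed plasma has been examined. During the AMS workup, a hydroxylated metabolite could decompose to the expected N-desmethyl compound and keep its label, leaving recovery unchanged.

1. Untouched aliquots spanning 72 hours will be reserved frozen before pooling.
2. These will undergo one cold protein precipitation, without evaporation, and prompt high-resolution LC-MS beside the AMS extract.
3. All candidates will be sought, including parent +15.995 Da and −14.016 Da, with confirmation by retention time and fragmentation.
4. Metabolite-to-parent signal ratios will be compared between preparations. Any loss will be investigated by spiking hepatocyte incubate into blank plasma and running both procedures.
5. Assay AUC will be divided by radioprofile AUC over matching intervals. A distinctly lower ratio for the N-desmethyl compound than for parent will suggest inflation, although agreement will not exclude conversion.

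A metabolite found only in fresh aliquots will be reported as circulating but unquantified, and its product's abundance as a possible sum of both. Until then, missing candidates will be listed as "not detected in processed extracts."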